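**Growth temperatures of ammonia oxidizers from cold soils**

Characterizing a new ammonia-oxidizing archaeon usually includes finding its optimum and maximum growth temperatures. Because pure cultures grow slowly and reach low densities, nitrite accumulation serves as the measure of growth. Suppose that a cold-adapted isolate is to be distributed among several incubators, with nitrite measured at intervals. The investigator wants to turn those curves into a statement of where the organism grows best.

One batch can overestimate both temperatures. As is known for one cold-adapted soil archaeon, cultures at the initially fastest temperature can slow with successive transfers, while slightly warmer ones can nearly stop after one. A new isolate's first-batch optimum is therefore provisional.

Subculture triplicates at and above the apparent optimum, keeping each at its own temperature. Reasonable starting values are a 20% v/v inoculum, taken at 600–700 μM nitrite, and three passages altogether. Compare semi-log nitrite slopes between passages, exclude temperatures with continuing declines, and report the fastest temperature at which the rate stays stable.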